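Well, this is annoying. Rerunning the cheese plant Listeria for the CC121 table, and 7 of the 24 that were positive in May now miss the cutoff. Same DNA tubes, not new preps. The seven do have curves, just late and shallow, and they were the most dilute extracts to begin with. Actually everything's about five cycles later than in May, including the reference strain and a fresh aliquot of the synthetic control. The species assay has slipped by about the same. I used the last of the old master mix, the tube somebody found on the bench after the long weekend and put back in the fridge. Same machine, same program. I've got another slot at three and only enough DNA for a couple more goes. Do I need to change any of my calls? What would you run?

Don't change any calls. That master mix has very probably deteriorated on the bench. A five-cycle delay in both assays and a fresh synthetic control points to a shared reagent, and your most dilute extracts would naturally drop past the cutoff first. Record the whole run as invalid, negatives included, and keep the May results without moving the cutoff.

At three, use an unopened, properly stored mix with the same primers and probes. Run the synthetic control, reference strain and water in duplicate in both assays, plus the reference diluted to match your weakest extract. Leave the precious DNA out if you can get another slot. Once the controls are within about a cycle of May at the same threshold setting, rerun the seven once, along with anything tested only in the failed run. If three is your only chance, include the seven in single CC121 wells, which leaves you one more go.

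If the controls are still late, make fresh oligo dilutions with new water, check the ROX and baseline settings, and then try another instrument. If the controls recover but some of the seven don't, those dilute extracts may have decayed in storage, so re-extract from the frozen isolates before reconsidering their calls. Streaking them out today would take the pressure off your remaining DNA.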